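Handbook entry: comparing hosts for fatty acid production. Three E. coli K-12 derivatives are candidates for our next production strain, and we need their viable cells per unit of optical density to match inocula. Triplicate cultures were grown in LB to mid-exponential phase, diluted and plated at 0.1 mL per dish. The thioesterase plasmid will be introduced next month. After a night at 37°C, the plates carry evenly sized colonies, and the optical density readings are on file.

Plates need several days of recounting when cells have been stressed by their product, because strains then recover at different speeds. These hosts do not yet carry the production plasmid and were sampled during healthy growth. The ordinary overnight count is appropriate.

1. Choose plates bearing 30–300 colonies. Lower numbers are noisy, while crowded colonies merge.
2. Count them this morning. Healthy, growing E. coli form colonies promptly, and the even sizes are consistent with that.
3. Calculate CFU/mL = colonies / (0.1 mL × dilution), expressing the dilution as a fraction. This converts the count to the concentration in the flask.
4. Divide each result by that culture's optical density. Hosts can differ in cell size, so each needs its own conversion factor.
5. Report the mean and spread of the three cultures, since these show how reproducibly an inoculum can be prepared.
6. Use the factors to match inocula and discard the plates as usual. Reconsider incubation time when you begin plating cultures that are overproducing fatty acids.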